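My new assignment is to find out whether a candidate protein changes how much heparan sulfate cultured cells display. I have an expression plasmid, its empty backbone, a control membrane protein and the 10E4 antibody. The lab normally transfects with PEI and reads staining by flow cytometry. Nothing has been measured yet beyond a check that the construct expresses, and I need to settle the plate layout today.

Most people would begin by giving all three plasmids the same PEI dose and assuming that the reagent cancels out. But PEI draws proteoglycans off the surface, and my candidate might hinder that process. It would then look better than both controls while doing nothing to resting levels. Evidence for such protection is limited, but that layout could never reveal it.

So I need seven conditions: three plasmids with Lipofectamine, three with PEI, and untreated cells. I'll collect them together without trypsin. The lipid set will be primary, provided its backbone well stains like untreated cells. Failing that, I'll try electroporation. I also need similar surface expression across reagents, measured with a probe that doesn't bind heparan sulfate.

Using background-subtracted medians, I'll take R = candidate / backbone, then estimate log(R with PEI) − log(R with lipid) and its confidence interval over independent transfections. I'll claim higher resting levels if both reagents give an increase that passes untreated cells. A PEI-only shift back toward them goes down as probable protection.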